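A food-leaving assay is meant to reveal whether fly larvae avoid contaminated meals. They abandon yeast paste containing Erwinia bacteria when it sits on nutrient agar, yet stay when it sits on plain agar. The bacteria probably need fresh nutrients to make their repellent. Stripping down the surroundings can evidently silence the activity under test.

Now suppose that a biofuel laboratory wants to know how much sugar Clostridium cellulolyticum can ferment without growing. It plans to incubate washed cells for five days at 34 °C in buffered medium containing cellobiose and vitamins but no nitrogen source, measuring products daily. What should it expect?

Here again, microbes must perform with food at hand and other supplies withheld, which risks making them look feeble. Cellobiose corresponds to the paste, and nitrogen-free medium to the plain agar. The related C. thermocellum, deprived of nitrogen, falters after a day and leaves half its sugar, possibly because ammonium activates enzymes of sugar breakdown. For C. cellulolyticum, a similar underestimate is only a suspicion.

Simply restoring everything would restart growth, so the check is to run sulfur-limited bottles alongside. Borrow the C. thermocellum recipe as a starting point: retain nitrogen, omit sodium sulfate and cut cysteine to 0.01 g/L. That species doubles about once before stopping, so locate the plateau before measuring. Compare rates interval by interval, using moles of cellobiose consumed minus half the moles of glucose released. If the sulfur-limited cells keep fermenting after the others stall, adopt their medium.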